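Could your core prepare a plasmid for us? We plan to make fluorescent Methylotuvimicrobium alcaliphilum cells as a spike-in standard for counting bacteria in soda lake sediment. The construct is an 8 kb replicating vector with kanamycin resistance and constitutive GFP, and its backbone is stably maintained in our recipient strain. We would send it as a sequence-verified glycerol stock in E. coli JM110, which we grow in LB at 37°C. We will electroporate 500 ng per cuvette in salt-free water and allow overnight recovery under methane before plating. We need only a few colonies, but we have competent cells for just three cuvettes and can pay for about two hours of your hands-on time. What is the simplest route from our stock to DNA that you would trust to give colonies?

Yes, we can. The obvious route is a column miniprep straight from your stock, so the question is whether anything would stop that DNA from giving colonies.

Quantity should not. Three cuvettes need 3 × 500 ng = 1.5 micrograms, which a few pooled minipreps should supply even at low copy number. An 8 kb plasmid is manageable, and washing well and eluting in water deals with salt. JM110 retains endonuclease I, but the kit's nuclease-removal wash handles that. Your backbone is stably maintained, and overnight recovery allows time for kanamycin resistance to develop.

Stable maintenance, however, says nothing about whether incoming DNA survives the recipient's restriction enzymes. JM110 lacks Dam and Dcm, so its plasmids carry neither methylation mark. That helps if your recipient attacks methylated DNA, but hurts if it cuts unmethylated sites that those marks would have protected. Unmethylated DNA is therefore not automatically the safer choice, and nothing you have described establishes which effect dominates in your strain.

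Needing only a few colonies gives you some margin, but restriction can cost orders of magnitude. Adding more DNA might not compensate and could increase arcing. Three cuvettes of the same preparation could thus all fail for the same reason. Passing the plasmid through a methylating strain costs a couple of days but little bench time, whereas reproducing the recipient's own methylation would exceed your budget.

I would miniprep the JM110 culture, keep most of that DNA, and transform a little into DH5α, which has both methylases. We would then miniprep that too, using the extra wash and eluting both preparations in water at 100 ng per microlitre or more. This should just fit into two hands-on hours over about four days.

I expect at least one preparation to give colonies, with perhaps 75% confidence, since restriction at other sites could affect both. As precautions, we will check both on a gel for intact plasmid, and you should use one cuvette for each, keeping the third for whichever performs better if your cells tolerate storage.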